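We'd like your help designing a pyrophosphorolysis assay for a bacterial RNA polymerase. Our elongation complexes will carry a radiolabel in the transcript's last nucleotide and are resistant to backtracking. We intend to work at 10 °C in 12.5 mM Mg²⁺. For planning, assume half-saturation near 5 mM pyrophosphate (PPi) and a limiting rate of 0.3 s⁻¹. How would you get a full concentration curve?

Backtracked complexes usually top the list of worries, but your construct deals with them.

I would think about having to work above a solubility limit. That limit is enforced only as fast as solid can form, so a reaction lasting seconds may escape it altogether.

You need about 10 mM PPi, twice what stays dissolved with magnesium. A series kept below 5 mM would miss the approach to the plateau, while precipitated mixtures could produce a false one.

With T7 DNA polymerase at 4 °C, the solution is to bring PPi and Mg²⁺ together only at the start, leaving about 30 seconds before precipitation. I suspect this will transfer, but first time the turbidity in your buffer at 10 °C, and check that your complex doesn't bind PPi without metal. Then put PPi with the complex and start with Mg²⁺, including the matching unlabeled NTP, initially at 20 µM. At 10 mM your half-life should be about 3.5 seconds, so 15 seconds is enough.

Don't automatically scale for metal occupancy. The T7 rates stay hyperbolic with PPi nearly equal to total Mg²⁺, probably because nucleotide release limits them. Chemistry could be limiting in your enzyme, so repeat the top concentration with more Mg²⁺. If the early rate is unchanged and the traces are single exponentials, fit the rates as they stand.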